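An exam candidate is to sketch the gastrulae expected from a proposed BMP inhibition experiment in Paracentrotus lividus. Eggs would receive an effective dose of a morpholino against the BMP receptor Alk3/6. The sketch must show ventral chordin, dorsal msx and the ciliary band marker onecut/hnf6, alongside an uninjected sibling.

Start by identifying the inhibitor, which here is a receptor morpholino.

1. When does the ordinary BMP prediction fail?

In P. lividus, it fails with smad6 mRNA above about 220 µg/ml, which also suppresses Nodal targets and spreads onecut/hnf6 across the entire ectoderm.

2. Does that concern apply here?

No. These eggs receive no smad6 mRNA, and Alk3/6 knockdown spares the ventral side in this species.

3. What belongs in the sketch?

Keep chordin, omit msx, and extend onecut/hnf6 from the sibling's narrow strip over the dorsal ectoderm.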